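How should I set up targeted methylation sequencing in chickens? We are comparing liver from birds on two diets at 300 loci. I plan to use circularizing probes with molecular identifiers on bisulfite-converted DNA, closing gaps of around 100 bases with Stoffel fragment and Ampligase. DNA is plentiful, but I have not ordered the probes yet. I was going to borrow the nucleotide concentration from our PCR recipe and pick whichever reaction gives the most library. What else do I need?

Change both of those choices. Start at 5–50 nM dNTPs with a long fill near 50 °C, and judge by sequencing. Polymerase kinetics suggest this is too little, but correct circles compete with empty and chimeric products, and more dNTP can mean fewer inserts. The mechanism is unsettled.

Supply is ample. Maximum demand is genome copies × targets × gap length. With roughly 85,000 chicken genome copies in 100 ng, you need about 4 fmol, and 25 µL at 5 nM contains 125 fmol.

1. Design arms of about 28 nucleotides with low GC content and few CpGs. Swap out CpG-dense targets, which capture poorly.
2. Combine 100 ng of converted DNA with 25 pM of each probe. Expect very little coverage from 10 ng.
3. Denature, then hybridize for one hour at 54 °C and one at 50 °C.
4. Add preheated mix to make 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized.
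5. Fill for 16 hours at 50 °C. Two hours, or 60 °C, can cost most of your inserts.
6. Before committing samples, run the full panel at 5, 50 and 500 nM crossed with 50 and 53 °C, because the best concentration can shift with temperature.
7. Digest linear DNA, amplify and sequence. Classify reads as insert-containing, empty (under five bases between arms) or unrelated, and look for arms from different probes. Empty circles inflate library yield.
8. Among conditions with high insert fractions, choose the one covering the most targets.
9. Collapse reads by identifier and verify methylation with an independent assay.

Expect only about half of an unbalanced panel to reach 20 reads. If you need every locus, consider multiplex amplicons.

This advice rests on limited human data, and some labs succeed with more dNTP, so let your pilot decide.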